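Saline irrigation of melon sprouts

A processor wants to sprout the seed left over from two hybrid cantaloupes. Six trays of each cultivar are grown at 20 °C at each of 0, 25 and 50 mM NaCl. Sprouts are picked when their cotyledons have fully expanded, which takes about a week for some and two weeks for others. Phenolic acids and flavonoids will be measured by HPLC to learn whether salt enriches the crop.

Combining each tray's picks seems reasonable, but sprouts that reach one stage a week apart can differ severalfold in some phenolics, often more than these salt doses change them. They can also respond differently to salt. Total phenolics may conceal the gap because classes move in opposite directions.

Harvest an early and a late cohort, starting with days 6 and 14 and allowing salted trays one or two extra days. Take only fully expanded sprouts, and count and exclude overgrown ones. Count, weigh, freeze-dry and extract the cohorts separately, allowing about 0.1 g of dry tissue each.

For every compound and class, fit salt, cohort, cultivar and their interactions, with tray as a random effect. Compare doses within cohorts and report each cohort's share of dry mass. Salt can enlarge the late share, which would alter a combined sample even if neither cohort's chemistry changed.

The evidence for this pattern is limited and cultivars differ, so check it in a pilot with your own seed.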